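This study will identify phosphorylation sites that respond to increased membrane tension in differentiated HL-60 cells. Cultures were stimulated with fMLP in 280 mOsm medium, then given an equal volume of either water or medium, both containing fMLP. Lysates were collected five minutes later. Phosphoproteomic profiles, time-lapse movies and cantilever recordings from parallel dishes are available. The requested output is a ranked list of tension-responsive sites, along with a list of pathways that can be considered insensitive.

Equal-volume dilution reaches only 140 mOsm, which these cells can absorb without detectably changing tension or polarity. Unchanged phosphorylation therefore cannot yet establish insensitivity. Before ranking sites, we will compare tether forces within cells before and after dilution, since reports from different laboratories conflict. If force has not risen, we will titrate toward 70 mOsm, reached with three volumes of water, and collect new lysates at the mildest dose that reproducibly raises it. Hits will require confirmation by substrate stretch, because dilution has other effects.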